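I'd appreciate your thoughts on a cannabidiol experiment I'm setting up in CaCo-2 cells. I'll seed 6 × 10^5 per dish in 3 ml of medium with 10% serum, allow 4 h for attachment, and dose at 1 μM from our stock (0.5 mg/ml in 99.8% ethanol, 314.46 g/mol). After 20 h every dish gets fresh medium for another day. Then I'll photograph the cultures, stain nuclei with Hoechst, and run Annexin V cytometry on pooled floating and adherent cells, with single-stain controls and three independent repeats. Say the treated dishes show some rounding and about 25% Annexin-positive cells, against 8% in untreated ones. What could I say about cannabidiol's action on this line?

Because the comparison is with untreated dishes, the treated cells differ in receiving both cannabidiol and ethanol, so the solvent dose needs working out. A stock of 0.5 mg/ml at 314.46 g/mol is 1.59 mM. Reaching 1 μM in 3 ml takes about 1.9 μl, giving 0.063% ethanol by volume, or about 11 mM. Appreciable killing of CaCo-2 cells generally takes ethanol in the percent range, well over ten times this level. Even in recently attached cells, the solvent is very unlikely to triple the Annexin-positive fraction. A matched vehicle dish is a cheap way to document this, but it should resemble the untreated one.

Harvesting is another possible source of error. CaCo-2 cells adhere tightly, and detaching them can damage membranes and produce Annexin staining. However, both groups undergo the same procedure, and the 8% baseline already includes that damage. Explaining another 17 points would require much harsher handling of the treated dishes, and would not account for rounding seen before harvest. The medium change at 20 h does discard cells that have already detached, so early death may be undercounted unless that medium is kept. This would tend to understate the effect.

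The remaining question is what the stain identifies. Annexin V labels both apoptotic cells and cells with ruptured membranes, so positivity alone does not establish the route of death. Condensed or fragmented Hoechst-stained nuclei would support apoptosis, as would an Annexin-positive population that excludes propidium iodide.

If consistent across the three repeats, the result would show that 20 h of nominally 1 μM cannabidiol in 10% serum is moderately cytotoxic to freshly plated CaCo-2 cells, raising the Annexin-positive fraction about threefold a day after removal. The effect can reasonably be credited to cannabidiol, and described as apoptotic if the nuclear or dye-exclusion evidence agrees. It would not establish a molecular target, selectivity for cancer cells, or the response of differentiated monolayers.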